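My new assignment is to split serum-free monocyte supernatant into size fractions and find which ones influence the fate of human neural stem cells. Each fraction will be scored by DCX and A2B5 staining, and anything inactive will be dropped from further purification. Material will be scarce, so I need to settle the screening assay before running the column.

The natural first move is to screen on whichever culture is growing, but I could discard active fractions that way. At least one human neural stem cell line raises these markers after monocyte-conditioned medium in KnockOut DMEM/F-12/B27 and shows neither rise in Neurobasal/B27. At passages 20–30, only its DCX rise remains.

I'll first give cells below passage 10 eight days of 25% unfractionated supernatant, 25% cell-free medium or a known inducer in both bases, counting total and positive cells. Then I'll screen fractions on those young cells in a base that responds.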